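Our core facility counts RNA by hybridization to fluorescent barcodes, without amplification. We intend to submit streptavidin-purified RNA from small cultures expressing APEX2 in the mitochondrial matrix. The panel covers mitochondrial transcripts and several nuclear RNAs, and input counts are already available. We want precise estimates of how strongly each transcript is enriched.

Label with 5 mM biotin-aniline instead of the usual 0.5 mM. Allow 30 minutes at 37°C, add 1 mM peroxide for 10 seconds, and immediately quench and extract. The probe alone is largely harmless to viability.

To see why, write a transcript's expected count above background as C = N × p × e. Here N is its copy number, p its tagging probability and e the combined capture and detection efficiency. Relative counting error is roughly 1/√C. Culture size fixes N, and the workflow fixes e, leaving p as the route to precision. At the traditional dose, probe supply limits p.

Now divide each count by its input count. With comparable capture, the ratio of these recoveries is S = p_near/p_far. Extra labeling preserves spatial information only if S holds. Biotin-phenol at 5 mM raises p_far substantially. Biotin-aniline raises p_near without evidently reducing S, perhaps because its radicals are quenched sooner.

The algebra does not establish an optimal dose, and this behavior is known from HEK293T cells. Run your panel at both concentrations, accepting 5 mM if mitochondrial recovery grows and S does not fall.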